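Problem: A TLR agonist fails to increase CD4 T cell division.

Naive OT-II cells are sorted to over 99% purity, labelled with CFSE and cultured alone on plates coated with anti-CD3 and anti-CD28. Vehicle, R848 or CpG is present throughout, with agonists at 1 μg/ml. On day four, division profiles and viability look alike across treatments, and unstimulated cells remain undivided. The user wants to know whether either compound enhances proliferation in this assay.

Assessment: Proliferation can mislead when TLR7 or TLR9 agonists share a well with GM-CSF bone marrow dendritic cells. Those cells release nitric oxide and prostaglandin E2, hiding stimulation unless both pathways are inhibited. Here, sorted T cells are activated by antibodies on plastic. The dendritic cells that would supply those mediators are absent, so there is no reason to add L-NMMA and indomethacin arms. The ordinary comparison with vehicle is appropriate.

Action:

1. Gate on live, single CD4 cells and locate the undivided peak using the unstimulated control.
2. Calculate the division index and live cell count for each well.
3. Divide each agonist's value by the vehicle value from the same cell preparation, and summarise across independent preparations.
4. If nearly all vehicle-treated cells have divided extensively, titrate anti-CD3 downwards to leave room for an increase.

Interpretation: If the ratios stay near one at submaximal stimulation, report no detectable direct enhancement at this dose. The result does not address adjuvant activity through antigen-presenting cells.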